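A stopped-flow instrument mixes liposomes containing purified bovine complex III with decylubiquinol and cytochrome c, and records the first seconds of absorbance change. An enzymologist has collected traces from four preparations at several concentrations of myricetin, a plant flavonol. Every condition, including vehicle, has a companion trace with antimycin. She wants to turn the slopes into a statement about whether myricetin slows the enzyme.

Plot the total rate T, the antimycin rate B and their difference S against dose in identical units, and find which component moved. The reason follows from what each trace contains.

With the enzyme working, cytochrome c receives electrons through catalysis, E, and side reactions, N:

T = E + N.

With the enzyme blocked, side reactions run at their own rate, N′:

B = N′.

Therefore S = T − B = E − (N′ − N).

S equals E only if N′ equals N. A redox-active flavonol can compete with the enzyme for substrates and break that equality, even when both traces contain the same dose.

Subtracting each preparation's vehicle gives ΔS = ΔT − ΔB. Estimate each change with a confidence interval across preparations. Falling T with stable B supports inhibition. Rising B with T steady, within a narrow interval, suggests interference and leaves inhibition unproven. If T falls while B rises, both may contribute.

Whenever B rises, mix myricetin with each substrate and with both, omitting enzyme. Since rising N could also hide falling E, verify catalysis by an independent readout.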